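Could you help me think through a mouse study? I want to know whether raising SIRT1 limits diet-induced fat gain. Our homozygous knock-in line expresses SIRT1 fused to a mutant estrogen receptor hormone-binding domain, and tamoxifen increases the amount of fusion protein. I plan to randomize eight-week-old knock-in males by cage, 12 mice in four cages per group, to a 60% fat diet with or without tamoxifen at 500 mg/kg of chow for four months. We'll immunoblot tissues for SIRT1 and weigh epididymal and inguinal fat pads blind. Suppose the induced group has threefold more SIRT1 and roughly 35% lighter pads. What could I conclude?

The two groups differ in both SIRT1 abundance and four months of tamoxifen exposure, so the interpretation depends on how much the drug could do alone. A mouse eating roughly 2.5 to 3 g of this diet daily would receive about 1.3 to 1.5 mg of tamoxifen, or roughly 40 to 50 mg per kg of body weight. That is a substantial pharmacological dose. The mutation in the fusion protein does nothing to protect the animal's own estrogen receptors, which regulate appetite, energy expenditure and fat storage in males as well as females.

Tamoxifen chow is also unpalatable and commonly causes an early fall in food intake and weight. Some of that aversion fades, but the drug's systemic action continues throughout the study. To explain the result, these effects would need to reduce fat pad mass by about a third. That is well within reach, since a modest daily energy deficit accumulates into a large difference in fat over four months on a 60% fat diet. The immunoblot would confirm induction, but it would look the same whether SIRT1 caused all of the fat difference or none of it.

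The supportable conclusion is therefore that tamoxifen feeding raises the fusion protein and reduces fat pad mass in this line. It would not show that SIRT1 limits fat gain, and wild-type mice on the same chow would probably be markedly leaner too. The study needs wild-type littermates on both diets, with food intake and body weight recorded throughout. Evidence for SIRT1 would be a larger proportional tamoxifen effect in knock-ins than in wild types, tested as a genotype-by-treatment interaction. Pair-feeding would help to isolate the contribution of appetite, but it cannot replace those controls because it leaves the drug's direct metabolic effects unmatched.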